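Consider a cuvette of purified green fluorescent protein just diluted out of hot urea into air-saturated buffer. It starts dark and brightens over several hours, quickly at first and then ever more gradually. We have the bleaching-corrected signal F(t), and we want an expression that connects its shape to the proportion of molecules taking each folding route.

Molecules with mature chromophores need only fold, so two parallel routes give A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)].

Any immature molecules must also oxidize. Because oxidation is much slower, they add approximately A3[1 − exp(−k3·t)], typically 10–20% of recovery at 0.02 min⁻¹ for GFP, without deliberate reduction.

Dithionite-reduced protein diluted into aerated buffer also waits on oxidation. Therefore, fit all three terms freely and compare k3 with that variant's reoxidation rate. Agreement identifies A3 as maturation, so dividing by the total amplitude would understate both folding fractions. Use A1/(A1 + A2) and A2/(A1 + A2).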